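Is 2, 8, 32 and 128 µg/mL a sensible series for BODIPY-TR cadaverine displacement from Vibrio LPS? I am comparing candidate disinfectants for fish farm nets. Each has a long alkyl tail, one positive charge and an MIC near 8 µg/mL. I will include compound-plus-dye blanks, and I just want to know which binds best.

A long tail with a single charge means surfactant behavior, which makes your top two doses risky. Fluorescence can drop from about twice the MIC, even below the critical micelle concentration, probably because dye self-quenches in mixed surfactant–LPS micelles. Your blanks lack LPS and could miss that.

Run 1, 2, 4 and 8 µg/mL instead, as displacement may already be considerable at 2. Evidence for this window is slim, so locate the peak by taking one compound to 32 µg/mL with your LPS. Then compare equimolar responses on the upward slopes only.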